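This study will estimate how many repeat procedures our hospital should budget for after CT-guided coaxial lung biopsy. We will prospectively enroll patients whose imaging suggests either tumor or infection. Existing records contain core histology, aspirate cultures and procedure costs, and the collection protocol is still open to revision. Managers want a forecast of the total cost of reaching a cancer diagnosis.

Missed cancers generate repeat procedures, and sending all aspirate for culture forfeits a chance to detect them. The forecast will therefore assume that some is fixed for a cell block. Although less sensitive than cores, this preparation fails in partly different patients, and the pair may leave about half as many cancers undiagnosed.

After two or three cores, operators will connect a 10 mL syringe to the introducer and aspirate just before removing it, without another puncture. They will also attempt this after failed coring in stable patients. Microbiology will receive its agreed volume unfixed, and the remainder will go into formalin for paraffin embedding.

Either specimen showing malignancy will constitute detection. Inadequate specimens from cancers will count as misses. Final diagnoses will rest on surgery, rebiopsy, microbiology or roughly two years of observation.

Added yield will equal cancers detected solely by cell block divided by all confirmed cancers. Multiplying by annual cancer volume will estimate potentially avoidable repeats, whose cost we will weigh against processing every block. Because supporting evidence is limited and retrospective, we will also model zero benefit.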